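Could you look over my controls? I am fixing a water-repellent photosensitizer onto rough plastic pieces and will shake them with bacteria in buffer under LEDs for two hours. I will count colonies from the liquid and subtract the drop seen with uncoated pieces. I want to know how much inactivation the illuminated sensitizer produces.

Add coated pieces kept dark. Bare roughened acrylic roughly halves suspended E. coli in two dark hours, yet coated with ZnF16Pc it barely lowers the count. Whether or not reduced sticking explains that, subtracting the bare loss understates the light's effect, and your plastic might do likewise.

Run both surfaces lit and dark, in triplicate, calculating log10(start/end). If the dark losses differ, take coated lit minus coated dark, and deduct any excess of bare lit over bare dark. Report that figure, with the bare dark loss listed separately.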